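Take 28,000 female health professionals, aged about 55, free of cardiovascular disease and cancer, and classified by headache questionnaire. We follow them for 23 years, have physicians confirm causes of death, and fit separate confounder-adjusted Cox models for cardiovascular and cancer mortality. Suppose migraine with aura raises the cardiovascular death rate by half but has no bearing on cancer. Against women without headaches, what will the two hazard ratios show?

Each woman enters with a headache classification and contributes time until she dies, is lost or reaches the end of follow-up. A cardiovascular death counts as an event in one model and ends her time at risk in the other, and a cancer death does the reverse.

This raises the possibility that extra cardiovascular deaths among women with aura remove some who would have died of cancer, making aura look protective. However, a cause-specific Cox model compares death rates among women still alive. Anyone who dies leaves the denominator as well as the pool of future cancer deaths, so the rate among survivors is unchanged. Distortion requires those removed to be unusually prone to cancer in ways the covariates miss. If roughly 3–4% of the comparison group die of cardiovascular disease, aura removes only an additional 1.5–2%. Even if those women had twice the usual cancer risk, the cancer hazard would fall by only about 2% by the end. The cumulative proportion dying of cancer will be slightly lower with aura, but that is a different quantity from the hazard ratio.

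Women and deaths can also be assigned to the wrong category. Questionnaire errors about aura would tend to dilute the cardiovascular association somewhat, but would not create one with cancer. Cardiovascular deaths mislabelled as cancer could carry some excess across, yet even if they made up 5% of recorded cancer deaths, the ratio would reach only about 1.03. Physician confirmation makes a larger transfer unlikely.

The models should therefore show a hazard ratio of about 1.5 for cardiovascular death and about 1.0 for cancer death, within sampling error. Separate Cox models that censor other causes are appropriate for this question about rates. Cumulative incidence methods would be needed only to report absolute probabilities of dying from each cause.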